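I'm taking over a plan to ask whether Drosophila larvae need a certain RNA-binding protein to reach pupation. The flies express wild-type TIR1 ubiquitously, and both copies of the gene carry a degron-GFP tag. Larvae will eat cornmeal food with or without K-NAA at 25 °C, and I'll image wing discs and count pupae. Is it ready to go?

The usual fear, an untagged allele supplying protein, doesn't apply with both copies tagged.

I'm less comfortable letting one activating compound speak for the whole method, on the strength of one tissue's appearance. Compounds that look alike in a sampled tissue can differ in what they do to development.

In C. elegans, IAA and K-NAA can differ by as much as arrest versus none, for no known reason, and GFP loss doesn't foretell which is stronger. For flies that's only a suspicion. Still, dark discs and normal pupal counts might lead me to write off a protein that larvae need.

I'll add separate IAA vials with their own ethanol controls before starting. The worm dose is 4 mM for each auxin, so I'll first see whether TIR1-only larvae tolerate that in food. Then tagged and parental lines will go on all four diets, with several tissues imaged. Repeatable arrest on either auxin will count if controls are healthy, while a negative will need depletion and normal development on both.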